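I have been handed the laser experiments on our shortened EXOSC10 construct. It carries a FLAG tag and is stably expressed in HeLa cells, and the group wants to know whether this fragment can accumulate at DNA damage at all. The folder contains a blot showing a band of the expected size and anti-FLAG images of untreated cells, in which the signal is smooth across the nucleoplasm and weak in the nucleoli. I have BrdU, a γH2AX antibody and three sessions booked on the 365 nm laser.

My first thought is whether I need to empty the nucleoli. Endogenous EXOSC10 is so concentrated there that its stripes are easily overlooked. For that protein I would give 40 nM actinomycin D an hour ahead, enough to inhibit RNA polymerase I and shift it into the nucleoplasm. I would avoid high doses, since losing polymerase II transcription impairs recruitment.

But what matters is where the protein I am detecting sits. The FLAG images show that this fragment is already nucleoplasmic, and anti-FLAG will not detect the endogenous pool. No bright nucleoli will hide a stripe. Actinomycin D would bring an intercalator and nucleolar stress into the experiment for no reason, so I will run the ordinary assay.

1. I will seed the tagged line on gridded glass-bottom dishes, with parental cells as a control for antibody background.
2. I will sensitize them overnight with 10 µM BrdU.
3. I will stripe nuclei at fixed laser settings, noting positions and times, and leave one sensitized dish unirradiated.
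4. I will fix at 30 minutes, when full-length EXOSC10 is known to be detectable, and also fix an earlier dish in case the fragment behaves differently.
5. I will co-stain for FLAG and γH2AX and image every dish with the same unsaturated exposure settings.
6. I will choose 20–30 striped cells per preparation from the γH2AX channel, then calculate the percentage of those stripes that also show FLAG enrichment.
7. I will use the three sessions for three independent experiments.

If FLAG lines follow the damage in the tagged cells and are absent from the parental cells, the fragment is recruited. If γH2AX is strong and FLAG stays flat, I will report no detectable recruitment at those times, without blaming nucleolar retention.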